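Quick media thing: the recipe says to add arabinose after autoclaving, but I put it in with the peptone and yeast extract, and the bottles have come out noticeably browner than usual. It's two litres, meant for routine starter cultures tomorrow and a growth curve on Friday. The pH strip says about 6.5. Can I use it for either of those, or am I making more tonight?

Make a fresh batch for the growth curve, but this one should do for routine starters. The browning comes from arabinose reacting with amino groups in the peptone and yeast extract, which uses up some sugar and can produce mild inhibitors. A pH of 6.5 is fine for most routine strains, but lag and yield could still shift.

You needn't remake it tonight unless tomorrow's cultures depend on a known arabinose concentration, as for induction, or will seed Friday's curve. In that case, use fresh medium for them too.

For the new batch, autoclave the base alone and add filter-sterilised 20% arabinose once it has cooled, at 10 ml per litre for each 0.2% required.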